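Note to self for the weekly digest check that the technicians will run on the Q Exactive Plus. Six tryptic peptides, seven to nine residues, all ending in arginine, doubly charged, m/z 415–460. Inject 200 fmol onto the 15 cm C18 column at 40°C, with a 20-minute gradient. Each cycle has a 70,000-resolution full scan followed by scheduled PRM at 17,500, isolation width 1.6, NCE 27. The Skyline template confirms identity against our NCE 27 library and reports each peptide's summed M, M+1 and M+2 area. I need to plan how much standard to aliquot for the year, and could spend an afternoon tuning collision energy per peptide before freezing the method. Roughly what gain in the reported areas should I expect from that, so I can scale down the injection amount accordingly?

Tuning collision energy often improves a PRM signal, so we should work out whether it can reach the number this template reports. Our peptides leave the column, ionize and enter the instrument, where they are measured in two ways. In the full scan, intact precursors go to the Orbitrap without being fragmented. In the PRM scans, they are isolated and broken in the HCD cell, and only there does NCE apply.

Skyline then uses those two sets of data differently. The fragments are matched to the library to confirm identity, while M, M+1 and M+2 are precursor isotope traces extracted from the 70,000-resolution full scan. Our reported areas therefore come from ions that never experience the setting we would be tuning.

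Could those traces instead be surviving precursor in the PRM spectra? That doesn't fit the method. At charge two, M+2 lies 1 m/z above M, outside a centred window extending 0.8 each way, and we have a full scan to supply all three. Could tuning help indirectly through cycle time? Changing NCE alters neither the transient length nor the incoming precursor flux, so sampling across the peak stays essentially the same.

Better fragments might let us confirm identity at a lower load, but 200 fmol of short, doubly charged, arginine-ending peptides should already give clear y ions at NCE 27. Moving away from 27 could also weaken the library match. Whatever the energy, injecting less would reduce our reported areas roughly in proportion.

We should expect zero gain, and we can be very sure of that. We skip the tuning, freeze the method at NCE 27 and keep injecting 200 fmol. Over 52 weeks that puts 10.4 pmol on the column, so we prepare 52 weekly aliquots, each holding 200 fmol plus the excess our autosampler needs.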